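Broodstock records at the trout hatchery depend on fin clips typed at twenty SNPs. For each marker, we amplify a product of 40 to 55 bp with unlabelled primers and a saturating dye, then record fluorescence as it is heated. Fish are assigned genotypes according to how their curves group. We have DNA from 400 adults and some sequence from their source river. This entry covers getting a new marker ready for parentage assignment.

Tidy clusters do not establish that calls are right. A variant beneath a primer can delay amplification of one chromosome, pulling a heterozygote's curve toward the homozygote of the perfectly matched allele.

1. Align the river sequences and place both primers on invariant bases, including their 5' ends. A 5' mismatch permits extension but can weaken annealing to genomic DNA, and later cycles preserve the resulting deficit. Keep spare markers in case this one fails.
2. Run about two dozen diverse fish to expose variation missing from the alignment. View both normalised and derivative curves.
3. Count the heterozygote shapes, because a second shape is the main warning. Expect only one, plus up to two homozygote curves, usually 0.6 to 2 °C apart. Homozygotes at A/T or G/C SNPs may overlap. Watch especially for a weakened early-melting shoulder, since unequal alleles form fewer heteroduplexes.
4. Repeat flagged fish to exclude loading errors. Leave persistent oddities uncalled, as a false homozygote could exclude a true parent.
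5. Use outside primers to sequence about 500 bp centred on the SNP from an odd heterozygote, an ordinary heterozygote and a homozygote. Compare both binding sites with the assay primers. The short product cannot reveal these variants because the primers have overwritten them.
6. Retire the assay if either site varies. If the marker is indispensable, type it by sequencing, or relocate the primer and restart validation.
7. Confirm retained assays with replicates and sequences from every curve group. Include apparent homozygotes, because complete loss of an allele looks normal. Repeat for each new stock, which may carry different variants.

Evidence for the 5' effect is limited, and some mismatches will be harmless. Severity probably depends on primer length, mismatch type and annealing temperature, so judge calls against the sequences.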